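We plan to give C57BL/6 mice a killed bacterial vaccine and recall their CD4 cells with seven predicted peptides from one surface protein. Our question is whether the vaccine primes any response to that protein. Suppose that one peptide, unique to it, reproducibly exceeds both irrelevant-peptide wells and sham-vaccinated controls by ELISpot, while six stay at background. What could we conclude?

You would be sampling single specificities from a very broad response, where real ones can escape detection, probably because each claims so few cells. That matters when choosing among predicted epitopes, since negatives get discarded. For that job, one primes with peptides and recalls with killed bacteria alongside peptide-only wells.

Your question, though, needs only one positive. Some of the six might be real epitopes, but finding them could only turn your yes into another yes. Run the experiment as planned, and with that result, conclude that the vaccine primes CD4 cells against the protein.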